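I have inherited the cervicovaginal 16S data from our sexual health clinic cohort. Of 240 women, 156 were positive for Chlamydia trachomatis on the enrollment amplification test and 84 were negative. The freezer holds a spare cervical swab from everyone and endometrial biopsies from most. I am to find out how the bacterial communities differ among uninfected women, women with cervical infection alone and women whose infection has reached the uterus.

Before comparing anything, I need to know whether my controls are uninfected. With 65% of the cohort positive, even a good test will leave several infections among the negatives.

First, I will estimate that fraction as p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. Taking specificity as essentially perfect, sensitivities of 98%, 95% and 90% give about 4%, 8% and 16%. That means roughly three to thirteen of my controls.

Second, I will check that my reference database can assign C. trachomatis, since vaginal databases may omit it, and search every library. If the number of negatives with reads falls in that range, missed infection is enough to explain them. I could be tempted to blame cross-talk because the diagnostic needs so few organisms, but it cannot amplify what its own swab failed to collect.

Third, I will extract those women's spare swabs and available biopsies separately and run species-specific qPCR in replicate. Blanks and women negative by both methods go in the same runs. I expect most suspects to confirm, but that expectation rests on little evidence. Similar positivity in the double negatives would undermine my confirmation. Comparable reads in sequencing blanks, or reads clustered beside high-burden wells, would point toward contamination.

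Fourth, I will relabel confirmed women as infected and save the enrollment labels for a sensitivity analysis. Endometrial status gets its own column. Anyone unresolved there stays in the infected-versus-uninfected comparison but leaves the analysis of upper-tract spread.

Fifth, every diagnostic positive stays positive, since sequencing can miss well over a third of infections.

Finally, I will plot read abundance against qPCR burden among infected women, expecting a moderate positive rank correlation. My write-up must say that finding DNA does not prove the organisms were alive.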